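A recall assay is meant to count the spleen cells from an immunized mouse that respond to a peptide. A proprietary medium can set them off with no peptide present, possibly because they cross-react with an ingredient.

Brain-slice imaging can track a drug pulling neurotensin receptors into neurons. Many receptors move inside beforehand, however, probably because slicing releases the tissue's own peptide. In each assay, stimulation arrives uninvited and narrows the gap between control and treatment.

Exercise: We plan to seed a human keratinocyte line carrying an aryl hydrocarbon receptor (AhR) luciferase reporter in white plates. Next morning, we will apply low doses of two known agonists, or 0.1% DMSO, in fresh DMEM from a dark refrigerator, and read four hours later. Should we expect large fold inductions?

Solution: They may well be small. The agonists correspond to the test peptide or drug, and DMEM is the likely uninvited stimulus, so the cells could be misjudged as unresponsive. In HepG2 liver reporters, even dark-stored DMEM can raise the signal 200–300-fold over phosphate-buffered saline (PBS), and 10% fetal bovine serum offsets this unreliably.

Keratinocytes need their own check. On several days, compare vehicle wells in DMEM, PBS and pure adult human serum, with and without 10 µM CH-223191, an AhR antagonist. An activating medium should give a high signal that the antagonist lowers. If so, rinse and dose in PBS or human serum, checking attachment. Test both before naming the stronger agonist, because the winner can change with the fluid.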